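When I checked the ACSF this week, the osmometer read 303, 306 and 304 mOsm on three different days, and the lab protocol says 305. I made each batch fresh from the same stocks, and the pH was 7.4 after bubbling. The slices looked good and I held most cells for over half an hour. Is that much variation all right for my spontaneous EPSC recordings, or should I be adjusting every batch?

That variation is fine, and you don't need to adjust each batch. Your readings are all within 2 mOsm of the target, which is about the repeatability of a typical lab osmometer. Hypertonic solutions do increase spontaneous release, but that takes a much larger change than this.

I'd accept anything from 300 to 310 mOsm, write down the value and carry on. If a batch falls outside that range, measure it again alongside a 290 mOsm standard. If it really is more than about 10 mOsm off, remake it, since the likely cause is a weighing or dilution error, and correcting the osmolarity could leave individual ions at the wrong concentration.

For consistent spontaneous EPSCs, your effort is better spent keeping bath temperature within about a degree, measuring the potassium, calcium and magnesium stocks carefully, and watching series resistance, which affects how many small events you detect. Keep the reservoir loosely covered too, because warm, bubbled ACSF can concentrate more over a long day than your batches differ from each other.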